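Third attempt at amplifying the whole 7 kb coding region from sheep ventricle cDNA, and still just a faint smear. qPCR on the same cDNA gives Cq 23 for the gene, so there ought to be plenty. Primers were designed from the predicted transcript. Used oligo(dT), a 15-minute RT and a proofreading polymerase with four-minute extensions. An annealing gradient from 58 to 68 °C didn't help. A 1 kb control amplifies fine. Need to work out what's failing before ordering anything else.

My best bet is that the cDNA contains very few full-length copies. Cq 23 only shows that a short stretch is present, whereas oligo(dT) priming has to get through the entire 3′ UTR plus 7 kb, a lot to ask in 15 minutes. Next likeliest is a wrong primer site, since predicted 5′ ends are often unreliable, followed by a GC-rich start or struggling long PCR. The 1 kb control tests none of these.

I'll work through it with what's already here:

1. Check the RNA. I want sharp ribosomal bands or a RIN of about 8 or better, and will otherwise re-extract.
2. Pair each end primer with an existing internal primer, including the qPCR primers if the distances are manageable. Compare oligo(dT) and random-primed cDNA. If a short 5′ product appears only with random priming, the RT is falling short. Failure in both points to that primer or GC content. I'll also check both sites against public sheep heart RNA-seq.
3. Remake the cDNA from 1 to 2 µg RNA, heated with primer and dNTPs at 65 °C for five minutes and chilled. Use a reduced RNase H enzyme for 50 to 60 minutes, at 50 °C if it tolerates that. In a second tube, prime with my reverse PCR primer to bypass the UTR. Finish with RNase H if we have it, since bound RNA hampers long PCR.
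4. Repeat the PCR with six to seven minute extensions for 35 cycles, with and without 3% DMSO, keeping cDNA below a tenth of the volume. Include a known 7 kb or longer target from plasmid or genomic DNA to test the polymerase.

If both ends amplify but the whole thing still won't, I'll order primers for three overlapping 2 to 3 kb pieces and assemble them. If the 5′ end never appears, it needs 5′ RACE before any redesign.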